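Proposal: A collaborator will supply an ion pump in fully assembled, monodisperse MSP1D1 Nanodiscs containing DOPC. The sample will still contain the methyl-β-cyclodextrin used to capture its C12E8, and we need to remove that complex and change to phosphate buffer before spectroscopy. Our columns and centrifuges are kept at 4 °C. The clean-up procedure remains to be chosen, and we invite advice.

Review: Low temperature alongside a fast-acting sequestering agent caught my attention. If molecules lose their solubiliser before they can regroup, they may form irregular particles. This is probably why adding cyclodextrin to cold DOPC mixtures gives fewer good discs, fluid though the lipid is, and why that step calls for 10–15 minutes at about 30 °C.

The problem requires discs that are still being built. Yours will arrive complete, with their detergent already captured, so there is no assembly left for cold to hinder. Use the ordinary cold clean-up. Spin at 100,000 × g for 20 minutes at 4 °C, load the supernatant on a chilled size-exclusion column in detergent-free phosphate buffer, and pool the peak containing pump and scaffold, which elutes well before the cyclodextrin.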